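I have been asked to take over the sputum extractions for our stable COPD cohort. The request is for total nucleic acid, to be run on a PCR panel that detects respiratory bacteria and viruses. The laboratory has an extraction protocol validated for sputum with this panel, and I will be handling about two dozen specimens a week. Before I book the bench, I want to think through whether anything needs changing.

My first thought is of bacterial DNA lingering in sputum RNA. That causes trouble when the aim is human gene expression, because it gets past a genomic DNA eliminator column and is counted as RNA by absorbance. For that job I would vortex with small ceramic beads in RNeasy Plus Mini lysis buffer before the kit's column.

But this request is for total nucleic acid, and the panel detects bacteria. Their DNA is one of the things I am meant to deliver. An eliminator column or DNase would throw away the target and could turn true positives into negatives. Nor will anyone be treating the absorbance as a measure of human RNA.

What I need is good recovery and clean handling. I will follow the validated liquefaction and lysis steps, add the internal control to reveal losses or inhibition, and carry a blank and a positive control through each batch. I will keep extraction apart from amplified products. The existing protocol stays as written, with no DNA removal.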